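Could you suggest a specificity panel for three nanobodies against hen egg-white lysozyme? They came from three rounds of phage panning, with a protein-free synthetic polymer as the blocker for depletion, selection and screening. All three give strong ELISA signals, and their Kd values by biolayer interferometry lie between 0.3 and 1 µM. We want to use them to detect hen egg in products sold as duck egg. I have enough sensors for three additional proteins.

Build the panel around the samples you will test. A selection reagent can claim the first slot when it contains a relative of the target. Milk, for example, contains α-lactalbumin, which shares lysozyme's fold, and clones recognising it can survive depletion. Your blocker contained no protein at any stage, so it supplied no such relative, and the ordinary panel is right.

Give the first slot to duck egg lysozyme, because binding to it would make pure duck products appear adulterated. Use ovalbumin as an abundant unrelated protein, and cytochrome c to check for attraction to positively charged surfaces.

Titrate duck and hen lysozyme side by side in twofold steps from about 0.08 to 10 µM, going lower if the responses saturate. Test the other two proteins at 10 µM, and run an unselected nanobody with the same framework against everything. With one assay orientation and fitting model, calculate Kd(duck)/Kd(hen), treating any Kd above 10 µM as approximate. Advance the clone with the largest ratio and clean unrelated controls, then confirm it in egg extracts.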